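When a signal disappears, what has actually gone? Take the enzyme PTEN. Treat cells with the oxidant S-nitrosocysteine, and its band on an antibody blot fades. The protein is still there, and a reducing agent brings the signal back. Oxidation has probably hidden the spot that the antibody holds.

Or take sequencing that catches RNA ends by their single phosphate. A cut leaving a hydroxyl end gives no signal at its true position. In one Bacillus mutant, it appears two nucleotides along, once something unidentified has trimmed it. Each method needs a small handle, and the molecule can exist without it.

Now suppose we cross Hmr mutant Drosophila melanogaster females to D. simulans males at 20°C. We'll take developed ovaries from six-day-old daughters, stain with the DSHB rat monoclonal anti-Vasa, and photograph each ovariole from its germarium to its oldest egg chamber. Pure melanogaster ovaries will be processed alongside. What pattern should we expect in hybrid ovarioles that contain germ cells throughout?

Notice that we again have one handle and two forms, so whatever lacks the handle will seem not to be there. Melanogaster Vasa is our visible PTEN, or our phosphate end. Simulans Vasa is the form that slips past. Wherever cells contain only that form, we'll underestimate the germline.

Where is that? You couldn't deduce it, and its cause is unknown. The monoclonal doesn't recognize simulans Vasa, and in the one cross examined, that is the only Vasa detectable from the germarium through stage 3. The melanogaster protein arrives later. So expect dark tips, stained older chambers and beautiful controls, a convincing imitation of a germline that has run out. No chemical treatment is our remedy here. Use an antibody that you've checked on germaria of both species, set your exposure on hybrid germaria, and confirm with alpha-spectrin before you call any of them empty.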